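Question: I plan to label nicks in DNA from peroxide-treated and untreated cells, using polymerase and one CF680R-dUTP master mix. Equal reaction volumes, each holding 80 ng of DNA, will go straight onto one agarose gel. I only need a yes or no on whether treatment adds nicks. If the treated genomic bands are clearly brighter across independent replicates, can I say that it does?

Best answer: You're treating all the light at one gel position as product, which inflates the reading whenever something else moves at the same speed. That does happen with CF680R-dUTP, whose fluorescent impurities run with genomic DNA. It's why people measuring incorporation use a P30 spin column first.

To fake an increase, though, the impurities would have to contribute more to the treated lanes. Yours all receive the same mix, volume and mass of DNA. Adding the same background to two signals pulls their ratio toward one, but can't change which is larger.

So yes, that result would support added nicks. Load directly as planned, and report that treatment increases labeling, without attaching a fold change.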